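When a measurement is named after one thing but collects several, it reads too high, and the surplus need not be equal between groups.

The S9.6 antibody is used to measure DNA:RNA hybrids in bacterial DNA, but also binds double-stranded RNA. That contaminant can increase in the very mutants expected to accumulate hybrids, so subtracting a wild-type background leaves the mutant's value inflated.

Exercise physiologists score rehydration as fluid drunk minus urine passed, which treats water lost in stool as retained. A concentrated milk drink can increase that loss, and so appear to win while offering no real advantage.

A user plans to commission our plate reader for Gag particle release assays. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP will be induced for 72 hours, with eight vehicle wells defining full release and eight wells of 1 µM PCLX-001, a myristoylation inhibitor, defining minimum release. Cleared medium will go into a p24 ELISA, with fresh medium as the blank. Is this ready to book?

The plan equates everything the antibody captures with particles, and its blank cannot reproduce anything that the treatment adds. Soluble Gag enters this signal as stray RNA enters the blot, or stool water the retention score. The minimum-release wells will read too high, and you might blame the instrument or the compound.

Please revise the plan first. In this line, blocking myristoylation can put total p24 at about three times the vehicle level with no detectable particles, probably through release of unassembled Gag. Your scale would be upside down.

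As with urine and stool, collect the contributions separately. Grow enough culture to pellet, and confirm that viability is unaffected. Clear the medium at 3,000 g for 10 minutes and reserve some for ELISA. Centrifuge the remainder through 20% sucrose at 120,000 g for one hour at 4°C, then blot equal shares of each pellet. Define your release controls by pelleted Gag, and label the plate reader's output "total supernatant p24".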